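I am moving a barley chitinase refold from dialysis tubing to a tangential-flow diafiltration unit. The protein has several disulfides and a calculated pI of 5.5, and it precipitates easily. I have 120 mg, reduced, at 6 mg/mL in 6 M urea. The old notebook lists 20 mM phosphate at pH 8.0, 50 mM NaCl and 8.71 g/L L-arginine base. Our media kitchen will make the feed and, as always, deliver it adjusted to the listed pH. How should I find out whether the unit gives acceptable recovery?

A rushed run could end in precipitate that you blame on the pump, when the real change was the buffer. That much arginine base raises dilute phosphate to about pH 10–10.5. If your predecessor added it last, the protein folded there, and the kitchen's correction could remove part of its protection. Settle this before risking the batch.

1. Order only the phosphate and salt at pH 8.0. Add the arginine yourself, note the pH when cold, and leave it untitrated.
2. Take separate portions to pH 9 and pH 8 with HCl. If you can spare protein, include arginine-free carbonate buffer at the untitrated pH to see what alkalinity does alone.
3. For each condition, stir a small aliquot on ice and slowly add three successive equal volumes, each matching the current volume, of its buffer containing 2 M, 1 M and 1 M fresh urea. Finish with half a volume of urea-free buffer containing 0.2 M arginine, titrated for the lower-pH samples and without arginine for the control. This gives 0.5 mg/mL protein.
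4. Confirm that the membrane tolerates the pH. Exchange each sample slowly in the cold on a small module, using identical flows and about five sample volumes of feed.
5. Measure turbidity at 340 nm, soluble protein after centrifugation and activity at a shared assay pH. Look for linked oligomers on a non-reducing gel.
6. Commit the rest to the feed that returns the most total activity, since soluble material may be misfolded. Afterwards, test the storage buffer on an aliquot.

Support for the alkaline benefit is qualitative and limited to one protein, so pH 8 may still win. Keep high-pH exposure short to limit deamidation, carbamylation and disulfide damage, and skip it if your enzyme is alkali-sensitive.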